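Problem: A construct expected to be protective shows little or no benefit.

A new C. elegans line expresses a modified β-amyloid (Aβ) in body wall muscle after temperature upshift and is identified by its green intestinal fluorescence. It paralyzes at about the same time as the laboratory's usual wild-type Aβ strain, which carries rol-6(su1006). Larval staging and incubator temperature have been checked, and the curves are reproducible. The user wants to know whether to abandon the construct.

The test line is marked with GFP, but its control is a Roller. Although Rollers already move abnormally, they paralyze later than intestinal GFP strains with the same Aβ construct. A late control can therefore hide real protection, and repeating this pairing will only repeat the bias.

To fix it, obtain a wild-type Aβ reference with the same GFP marker and temperature-sensitive smg-1 background. A GFP strain without Aβ will not serve, because it gives no baseline for Aβ-induced paralysis.

Shift synchronized third-stage larvae from 16°C to 25°C and score every two hours from about 12 hours, since a Roller schedule may miss onset. Use three populations per genotype, totaling over 100 worms, in at least three runs. Within each run, subtract the new reference's time to 50% paralysis from the test line's. A consistently positive difference supports protection, provided an immunoblot shows comparable total Aβ.

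The Roller delay is documented in few strains, so apply no fixed correction. Include the old control if you want to measure the gap in your own stocks.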